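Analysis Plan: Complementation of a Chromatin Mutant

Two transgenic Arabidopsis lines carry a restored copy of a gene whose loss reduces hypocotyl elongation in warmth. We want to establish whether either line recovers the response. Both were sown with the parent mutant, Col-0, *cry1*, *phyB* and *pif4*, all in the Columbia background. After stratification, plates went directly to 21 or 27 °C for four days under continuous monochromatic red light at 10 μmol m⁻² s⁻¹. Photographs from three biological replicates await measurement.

Confirm first that intensity, schedule and day length together allow a strong wild-type response, as they do here. Warming from germination gives a weak assay in bright white light without long nights, where the blue-light receptor CRY1 masks the response. Such experiments need dimming to about 10 μmol m⁻² s⁻¹, four days of cool pre-growth, or short days, and the first two remedies also reverse which of *cry1* and wild type responds more. These plates received only dim red light, which does not activate CRY1. The standard comparison can proceed on the existing photographs.

1. Code the images to hide genotype, and measure at least 30 hypocotyls for every line, temperature and replicate.

2. Obtain the mean length at each temperature. Within each replicate, express the response as 100 × (mean at 27 °C − mean at 21 °C)/mean at 21 °C.

3. Divide each line's percent increase by the corresponding Col-0 increase, so that one represents a wild-type response and zero represents none.

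4. Check the controls against expectations for continuous red light. Col-0 should somewhat more than double in length, *phyB* should barely respond, and *pif4* should retain a little under half of the wild-type response. The *cry1* line should resemble Col-0. Exact sizes can vary between setups, so the Col-0 grown alongside serves as the reference.

5. Compare each transgenic line with the parent mutant and Col-0, using biological replicates as the independent units and giving confidence intervals. Present absolute lengths at both temperatures, because a taller cool baseline reduces the percentage.

A line will be described as rescued if both its lengths and its relative response consistently approach those of Col-0. Reproducibly intermediate values will be described as partial rescue. The report will state the light and temperature conditions with that conclusion.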